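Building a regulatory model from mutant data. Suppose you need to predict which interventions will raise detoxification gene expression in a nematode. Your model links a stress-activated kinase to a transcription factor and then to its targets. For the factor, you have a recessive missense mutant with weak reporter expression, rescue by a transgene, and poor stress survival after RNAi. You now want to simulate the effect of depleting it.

The prediction depends on whether the missense mutant really represents absence of the factor. A protein that represses until signaled, and can no longer switch, fits the same observations. Modeling it as missing would predict a basal collapse that depletion might never cause.

Before fitting, deplete the factor in mutant and wild-type animals, with vector controls and verified knockdown. Reporter recovery in the mutant identifies an actively repressing product, which needs its own model term. Set the depletion parameters from endogenous target levels in true nulls versus wild type, measured both at rest and under stress.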